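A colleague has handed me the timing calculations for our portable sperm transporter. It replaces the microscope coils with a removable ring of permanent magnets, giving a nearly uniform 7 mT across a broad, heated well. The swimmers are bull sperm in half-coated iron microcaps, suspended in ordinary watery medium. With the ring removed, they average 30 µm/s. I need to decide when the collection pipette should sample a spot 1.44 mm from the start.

I would get 48 seconds from the speed on file, and the pipette might well arrive late. Permanent magnets restrain an iron-coated cap just as coils do. With its head held against yaw, a sperm can advance farther on each stroke without beating faster, probably through a change in waveform. Simulating a fixed stroke would leave that response out.

My working estimate is therefore 30 × 1.6 = 48 µm/s, giving 30 seconds for a direct trip. The multiplier has little evidence behind it, so I want to check it in this device.

I will put the well under our fast camera and collect three-second sequences at 500 frames per second, with the ring fitted and removed. Smoothing over 0.1 seconds will give me speed, and tail curvature will give me frequency. Their quotient should rise with the ring and fall when I take it away from the same swimmer.

Permanent magnets can leave gradients, so I must also look for drifting empty caps. I will program the pipette from measured advance toward the collection spot, which allows for corkscrewing.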